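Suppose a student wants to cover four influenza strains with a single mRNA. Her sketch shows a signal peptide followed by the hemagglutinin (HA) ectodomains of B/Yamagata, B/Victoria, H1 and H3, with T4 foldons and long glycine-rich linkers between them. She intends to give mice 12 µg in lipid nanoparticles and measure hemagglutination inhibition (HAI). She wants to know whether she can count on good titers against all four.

**1. Which response is most in doubt, and why?**

Victoria is the main concern, because it follows another antigen. In foldon-linked mRNA vaccines, B HA can raise weak HAI titers in mice when something precedes it, even another B HA. Foldons on both sides and long linkers do not reliably prevent this. The loss can also reach a neighbor: a SARS-CoV-2 receptor-binding domain ahead of B–H3–H1 lowers H3 titers along with B.

B HA may need a free N-terminus, though that alone would not explain the H3 loss. Masked heads or faulty assembly are also possible. The penalty is known for one Victoria strain, so she should treat it as a risk for hers.

**2. What should she build?**

She should let each B HA lead its own chain. Merely swapping the two would leave Yamagata in the doubtful position. One mRNA should encode signal peptide, Yamagata and H1, and another should encode signal peptide, Victoria and H3, keeping the foldons and linkers. She should give 6 µg of each. This arrangement avoids the known weak Victoria response at the same total dose, although she must make and test a second RNA. Any later addition should go at a C-terminus or on a separate mRNA.

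**3. How should she check the design, and could she ever keep the single chain?**

She should dose mice on days 0 and 21 and measure day 35 HAI against each of the four strains, because rearrangement changes free ends, junctions and neighbors.

If she needs the single chain, she should first compare it with the B-led pair for secretion, assembly and binding of conformation-sensitive antibodies. If they look alike, she still needs the mouse comparison, since cell assays cannot be assumed to predict the loss. She should decide beforehand how large a drop would matter, and use the two B-led chains unless she can exclude that drop for every strain.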